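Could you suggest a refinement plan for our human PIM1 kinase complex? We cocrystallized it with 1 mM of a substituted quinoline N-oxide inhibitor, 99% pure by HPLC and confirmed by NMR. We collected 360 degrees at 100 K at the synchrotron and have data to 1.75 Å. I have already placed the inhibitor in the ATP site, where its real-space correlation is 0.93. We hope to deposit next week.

Most people would polish the current model, perhaps confirm the N–O distance, and submit. That distance mostly reflects your restraints, however, and a correlation of 0.93 can conceal one misplaced atom. Quinoline N-oxides can transfer their oxygen to a ring carbon even in a cold crystal, most plausibly forming the 2-quinolone. Radiation is the inferred cause, on limited evidence, and nobody can give you odds. Your purity data cover only what entered the drop.

1. Remove the inhibitor and site waters, then compute a simulated-annealing omit map.
2. Use the substituents and bicyclic outline to fix the orientation. Test the flipped pose too.
3. Locate the oxygen in that map. This is the decisive step. Then inspect your existing difference map. A negative oxygen peak paired with a positive peak 1.2–1.4 Å from a neighboring carbon points to migration, whereas an unpaired negative peak points to loss.
4. If migration looks possible, run matched refinements with a dictionary for each isomer, expecting N–O near 1.30 Å and lactam C=O near 1.24 Å. Judge by local difference peaks, the oxygen's B-factor relative to its ring, and hydrogen bonding, including any acceptor facing the lactam NH. R-free will not decide. Include both species only if both oxygen positions have density.
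5. Process the beginning and end of your sweep separately, provided each is sufficiently complete. A growing carbon-bound peak implicates the beam. Matching maps are inconclusive, because conversion might be fast or precede exposure. Chromatography of a spare drop may help, although intact mass will not.
6. Deposit the supported species with its own chemical definition, and name both the added and modeled compounds. If the oxygen moved, do not credit its contacts for your inhibitor's potency.

Should the density place oxygen on nitrogen, your present ligand stands. Should it be unclear, retain that ligand and report the uncertainty.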